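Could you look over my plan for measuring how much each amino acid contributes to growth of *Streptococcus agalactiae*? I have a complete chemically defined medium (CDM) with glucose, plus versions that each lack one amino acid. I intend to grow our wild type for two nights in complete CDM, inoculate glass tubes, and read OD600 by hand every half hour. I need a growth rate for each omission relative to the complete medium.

Drop the two nights in CDM. This medium can select mutants of *fabT*, which encodes the repressor of fatty acid synthesis, and they can make up a fifth or more of a culture within one to three overnights. Your tubes could then overstate wild-type growth. Todd Hewitt (TH) is not known to do this, so prepare the cells there.

1. Streak on TH agar and grow at least three colonies separately overnight in TH broth.
2. Dilute into fresh TH, grow to about OD600 0.4, and save reference pellets.
3. Wash twice in CDM lacking sugar and the test amino acids. Inoculate at about 0.05, including complete and sugar-free controls.
4. Let the cells adjust in the tubes. Skip the first one or two doublings, fit the straight part of log OD against time, and report lag separately.
5. If no steady slope appears, repeat with a same-day step of two or three doublings in complete CDM. Count generations as log2(final OD/starting OD), summed over all CDM steps, and keep the total low.
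6. Amplify and Sanger sequence *fabT* from each inoculum and endpoint. Use whole-culture pellets, since one colony can miss a mixture.
7. Look for double peaks or overlapping traces. The mutant fraction is roughly mutant peak height divided by the sum of mutant and wild-type heights. Variants each below about 15–20% can go unseen.
8. If a tube grows late or disagrees with its replicates, regrow it in TH and retest. Physiological adjustment should reset, whereas a mutation persists.

The evidence is limited to one strain background and one low-potassium glucose recipe. To check yours, sequence triplicate cultures after one and three passages in both CDM and TH. If they stay wild type, CDM preculture is reasonable.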